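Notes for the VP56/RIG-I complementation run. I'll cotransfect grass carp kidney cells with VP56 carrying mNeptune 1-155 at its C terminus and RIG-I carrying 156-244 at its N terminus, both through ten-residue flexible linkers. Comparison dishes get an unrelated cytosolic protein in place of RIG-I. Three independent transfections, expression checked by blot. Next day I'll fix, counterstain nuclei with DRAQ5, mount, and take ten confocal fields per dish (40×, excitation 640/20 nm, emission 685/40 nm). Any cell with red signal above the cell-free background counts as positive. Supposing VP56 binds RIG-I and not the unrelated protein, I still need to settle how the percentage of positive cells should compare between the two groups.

Let's follow what reaches the detector. Complementation scoring works when the reassembled protein is the only appreciable source of light in its channel. With the familiar green or yellow split proteins and a blue nuclear stain, that is easily arranged. Here we have moved the reporter into the far red, so we need to check what else is there.

Could the separate halves, or the cells, glow? Neither half should form a mature fluorescent protein alone, and cellular autofluorescence is usually weak at these wavelengths. Overexpressed halves can assemble by chance, which our unrelated protein is meant to measure. These effects could give some positives, particularly with a threshold as lenient as cell-free background, but they are probably small beside the counterstain.

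DRAQ5 absorbs strongly around 640 nm and, bound to DNA, emits at roughly 680 to 700 nm. Our 640/20 excitation and 685/40 emission are therefore nearly ideal for it. It stains every nucleus, transfected or not, whereas we are exciting mNeptune well to the red of its peak near 600 nm. To spoil the count, DRAQ5 only has to exceed an empty patch of coverslip, and it will do so by a wide margin. Binding might add cytoplasmic fluorescence, but our rule counts red signal anywhere in the cell, and the blots cannot reveal this problem.

So we should expect nearly 100% positive cells in both groups, even though VP56 binds only RIG-I. We should replace DRAQ5 with DAPI or Hoechst, excite nearer 600 nm if possible, and set the threshold from untransfected and single-fragment cells processed identically. A cotransfection marker in a separate channel would give us a better denominator. With those changes, we would expect a clearly higher positive percentage with RIG-I.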